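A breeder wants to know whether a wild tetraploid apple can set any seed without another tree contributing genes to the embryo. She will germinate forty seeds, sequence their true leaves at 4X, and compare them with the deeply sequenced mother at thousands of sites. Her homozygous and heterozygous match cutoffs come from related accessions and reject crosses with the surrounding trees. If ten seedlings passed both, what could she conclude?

Maternal seed coat could make an embryo sample look falsely like its mother, but true leaves contain none.

More interesting is the use of a standard established on other individuals. Such standards tend to exclude real but atypical cases. Certain apple genotypes, for unknown reasons, match their own DNA so poorly at low coverage that their clones appear outcrossed, and this tree could be one. To mislead, however, that effect needs a conclusion resting on the failures. It lowers scores, and so cannot account for a pass. The breeder asks only whether any qualifying seed exists, and recovering additional seedlings would leave the answer unchanged.

She can therefore read the result in the ordinary way, without recalibrating. Ten passes would support the conclusion that the tree can produce embryos with no outside genetic contribution. She should report them as probable clones, although selfed unreduced eggs could also pass. Either origin answers her question with a yes.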